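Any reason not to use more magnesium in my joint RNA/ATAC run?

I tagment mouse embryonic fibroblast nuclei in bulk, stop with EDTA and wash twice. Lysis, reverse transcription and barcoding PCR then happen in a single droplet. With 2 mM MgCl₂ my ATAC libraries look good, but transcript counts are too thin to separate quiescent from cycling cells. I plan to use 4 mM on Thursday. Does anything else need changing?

Best answer: Yes. Extra magnesium alone gains RNA but lowers the ATAC fraction of reads in peaks (FRiP). Tn5 and free adapters probably survive your washes, then cut released DNA and prime background amplification.

Use 4 mM, but supplement the master mix before encapsulation. Add 1 µM decoy duplex that your primers cannot amplify, plus 0.5 µM 3′-blocked oligonucleotide complementary to the Tn5 adapter, both final in the droplet. Compare against plain 2 and 4 mM reactions at matched depth. Expect FRiP near the former and RNA yield like the latter.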